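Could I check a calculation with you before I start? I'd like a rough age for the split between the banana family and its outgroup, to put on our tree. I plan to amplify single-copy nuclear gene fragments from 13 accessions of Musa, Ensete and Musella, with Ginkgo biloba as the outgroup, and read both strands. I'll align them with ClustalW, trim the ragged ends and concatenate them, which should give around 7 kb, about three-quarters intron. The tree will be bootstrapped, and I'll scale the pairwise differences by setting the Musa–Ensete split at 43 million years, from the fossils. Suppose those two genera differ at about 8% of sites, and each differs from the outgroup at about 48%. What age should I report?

Straight scaling gives 43 × 48/8, or about 258 million years, but that assumes differences keep accumulating in proportion to time. At 8% they nearly do. At 48%, many sites will have changed more than once. A Jukes–Cantor correction turns your values into about 0.085 and 0.77 substitutions per site, which moves the age to roughly 390 million years. Allowing for rate variation among sites would push it higher still.

Could a better model rescue it? That would need the aligned positions to be homologous. Ginkgo is a gymnosperm, and three-quarters of your sequence is intron, which will have kept almost no recognizable similarity over that distance. ClustalW will align it anyway, and by inserting gaps it can make unrelated sequences match at roughly 40% or more of the compared sites. Your 52% identity is about what conserved exons plus arbitrarily aligned introns would give. Trimming the ends won't fix that, and bootstrapping won't reveal it.

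For a datable outgroup split, I would use another member of the Zingiberales, such as Strelitzia, keep only reliably aligned regions and fit a relaxed clock with your fossil calibration. If you need Ginkgo, use exons or proteins with additional deep calibrations. That node is the split between flowering plants and living gymnosperms, conventionally put at roughly 300 to 350 million years, which you could label as an external estimate.

You should report no age from this calculation.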